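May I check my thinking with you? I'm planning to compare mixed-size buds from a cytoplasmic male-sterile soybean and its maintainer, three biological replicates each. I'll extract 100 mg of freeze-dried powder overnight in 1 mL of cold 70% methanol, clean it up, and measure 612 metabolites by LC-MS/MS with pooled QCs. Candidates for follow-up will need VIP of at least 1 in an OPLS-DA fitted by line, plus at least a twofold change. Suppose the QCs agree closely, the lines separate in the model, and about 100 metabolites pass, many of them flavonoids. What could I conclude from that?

OPLS-DA searches for whatever separates the labels you give it, and with 612 variables and six samples it can separate pure noise. So the separation itself tells you little, and VIP only ranks metabolites within that fit. Could noise produce your list too? Your twofold filter doesn't depend on the model, and the QCs indicate little analytical scatter. Assuming biological variation of roughly 20–30%, twofold is about three or more standard errors with triplicates. I'd expect a handful of chance passes, perhaps a few dozen with noisier buds, but hardly 100. So you can reasonably conclude that these bud samples differ metabolically, and you have about 100 candidates to confirm individually. I'd start with the flavonoids.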